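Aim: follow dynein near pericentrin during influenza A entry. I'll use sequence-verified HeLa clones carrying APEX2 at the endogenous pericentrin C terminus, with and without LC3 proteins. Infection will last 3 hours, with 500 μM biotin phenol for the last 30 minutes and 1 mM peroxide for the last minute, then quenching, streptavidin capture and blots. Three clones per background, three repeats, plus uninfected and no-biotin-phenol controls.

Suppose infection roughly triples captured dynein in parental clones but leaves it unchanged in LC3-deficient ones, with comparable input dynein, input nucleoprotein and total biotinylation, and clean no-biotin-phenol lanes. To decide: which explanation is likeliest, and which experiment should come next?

The obvious reading is that infection brings more dynein close to pericentrin, and that this requires LC3 proteins. Comparable inputs and total biotinylation argue against differences in dynein abundance, viral load or labelling efficiency, and the clean control lanes exclude background capture.

Could the tag distort pericentrin enough to produce this? It sits near the C-terminal region that anchors pericentrin at the centrosome, but the protein is expressed from its own locus, and the same fusion is present in both backgrounds, infected or not. A general tagging defect would affect all four conditions. To mislead, it would have to create a dynein response that needs both virus and LC3, across independent clones, and nothing here suggests that.

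The next experiment is to restore LC3 at near-endogenous levels in the deficient clones, alongside empty vector, and repeat the labelling. Recovery of the roughly threefold rise would confirm the dependence, and a lipidation-defective G120A version would show whether membrane attachment is needed. LC3-dependent recruitment of dynein to pericentrin's neighbourhood remains the likeliest explanation.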